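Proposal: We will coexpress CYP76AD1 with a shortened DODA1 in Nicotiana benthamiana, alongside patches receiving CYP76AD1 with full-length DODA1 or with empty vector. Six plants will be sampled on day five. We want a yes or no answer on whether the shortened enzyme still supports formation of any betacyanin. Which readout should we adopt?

Review: The convenient readouts each respond to several related molecules, and such overlap encourages people to see the one they expect. A six-subunit protein can be taken for a four-subunit one because they leave a sizing column at the same point. Here, without an added glucosyltransferase, a peak casually called betanin is likely to be gomphrenin I, probably because the host puts glucose at position 6 instead of 5.

That confusion does harm only if the conclusion depends on which isomer formed. You ask whether any betacyanin forms, and both are betacyanins requiring the product of DODA1. Either means yes.

Use routine LC–MS on cold extracts, looking for m/z 551 with absorbance near 538 nm. Score the shortened enzyme as active if that peak appears clearly above the empty-vector background, as it should with the full-length enzyme.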